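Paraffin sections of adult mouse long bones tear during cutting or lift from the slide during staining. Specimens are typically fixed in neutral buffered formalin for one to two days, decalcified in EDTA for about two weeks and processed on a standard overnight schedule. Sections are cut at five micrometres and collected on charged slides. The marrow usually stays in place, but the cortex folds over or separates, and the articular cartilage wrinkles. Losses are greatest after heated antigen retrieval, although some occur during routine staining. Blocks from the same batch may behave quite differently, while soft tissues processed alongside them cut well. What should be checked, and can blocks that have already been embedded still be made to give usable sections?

Incomplete decalcification is likeliest, and most blocks can be rescued. X-ray a good and a bad block to check for residual mineral. For new specimens, use 10 to 14% EDTA at pH 7.4 for three to four weeks, with agitation and changes every two to three days.

If the bone is mineral-free, suspect poor infiltration and lengthen processing, including three hour-long wax changes under vacuum.

For existing blocks, soak the exposed face in EDTA for a few hours, chill on wet ice and use a fresh blade. Failing that, dewax, rehydrate, decalcify further and reprocess.

To reduce wrinkling and lifting, flatten sections at 40 to 45°C, drain well, dry overnight at 37°C and bake for an hour at 60°C. Replace boiling retrieval with citrate overnight at 60°C, or enzyme digestion if the antibody allows.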